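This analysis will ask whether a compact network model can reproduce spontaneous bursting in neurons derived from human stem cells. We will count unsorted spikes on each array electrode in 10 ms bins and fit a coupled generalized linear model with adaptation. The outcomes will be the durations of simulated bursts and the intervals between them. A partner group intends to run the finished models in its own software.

Fitting and simulation will both use negative-binomial counts, with variance λ + λ²/r at mean λ, and a saturating nonlinearity. We will fix r beforehand near the per-electrode count that separates quiet bins from bursts. Each model will be judged running freely on its own spikes.

This choice follows from the behaviour of such models of a spontaneously bursting cortical culture, where the extra count noise shortens bursts. Substituting a standard Poisson sampler there leaves bursts frequent and makes them last longer. Fitting again under Poisson makes them very sparse.

Whether this extends to stem-cell-derived networks is not established. If the partner group needs Poisson sampling, we will therefore run one fitted model with each sampler over several seeds, holding burst detection constant. We will examine whether durations and intervals differ between samplers by more than they vary among seeds, and will treat any such difference as a change of model.

By default, each delivered model will contain its parameters, its negative-binomial sampler and its r.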